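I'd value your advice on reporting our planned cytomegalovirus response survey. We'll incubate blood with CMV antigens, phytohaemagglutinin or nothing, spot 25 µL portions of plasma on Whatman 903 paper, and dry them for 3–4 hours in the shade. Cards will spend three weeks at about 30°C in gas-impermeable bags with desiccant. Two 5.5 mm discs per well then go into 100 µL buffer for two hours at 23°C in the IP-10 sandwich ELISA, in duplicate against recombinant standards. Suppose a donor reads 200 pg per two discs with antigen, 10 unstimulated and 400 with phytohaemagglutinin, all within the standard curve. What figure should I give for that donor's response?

Give 190 pg of IP-10 per two discs, which is the antigen reading of 200 minus the unstimulated 10. The phytohaemagglutinin response is 390 pg per two discs after the same subtraction, and it belongs alongside as the positive control showing that the cells could respond.

I did wonder whether three weeks at 30°C might lower the figure. For that to matter, a substantial share of the IP-10 would have to degrade on the paper, and the main routes, proteolysis, hydrolysis and microbial growth, all need water. Your spots are dried within hours, out of the sun, and then sealed with desiccant. IP-10 is a small, disulphide-bonded chemokine that keeps well when dry, so I would expect little loss over that time and temperature. All three samples also share the same handling, and a modest proportional loss would leave the antigen reading about twenty times background. I see no reason to apply a storage correction.

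All the readings lie within the standard curve, so the subtraction is straightforward. I would keep the units as pg per two discs, since that is what you measured, and the fixed spot volume, punch size and elution make it comparable across your donors. The entry can read: "CMV-specific IP-10 response, 190 pg per two 5.5 mm dried plasma discs, background subtracted."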